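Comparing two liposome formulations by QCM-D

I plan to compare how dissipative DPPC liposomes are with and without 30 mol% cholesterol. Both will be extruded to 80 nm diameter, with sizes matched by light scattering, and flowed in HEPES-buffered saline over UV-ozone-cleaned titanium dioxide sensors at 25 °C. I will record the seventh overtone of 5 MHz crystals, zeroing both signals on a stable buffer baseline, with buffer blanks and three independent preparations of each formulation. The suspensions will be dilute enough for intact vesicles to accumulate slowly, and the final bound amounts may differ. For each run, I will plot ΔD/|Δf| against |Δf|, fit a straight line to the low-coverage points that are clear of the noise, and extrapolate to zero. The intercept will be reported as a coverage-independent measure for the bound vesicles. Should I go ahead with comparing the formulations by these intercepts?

The ratio ΔD/|Δf| usually falls as vesicles accumulate because neighbors shield one another from the oscillating flow. Extrapolating to zero |Δf| removes that interaction, provided the surface carries separate, intact particles whose shape doesn't change as the run proceeds. The question is whether both of your formulations meet those conditions.

Rupture would be the clearest failure, since bilayer patches add frequency shift with little dissipation. However, DPPC at 25 °C is well below its main transition near 41 °C, and titanium dioxide generally holds phosphatidylcholine vesicles intact. Adding 30 mol% cholesterol moves the membrane toward the liquid-ordered state, but it remains cohesive and resistant to bending, so I would expect those vesicles to survive too. They may flatten to a different extent, but that is part of how the bound formulations differ. It would only confound things if you claimed to be measuring membrane viscosity or bending modulus, and you are claiming a property of the bound vesicles.

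Size could also mislead, because the ratio depends on particle height relative to the shear wave's penetration depth, roughly 90 nm at 35 MHz. You have matched the diameters and are using the same overtone throughout, so that comparison is fair. Trapped and coupled water contributes to Δf, but you aren't converting it to lipid mass. Different final bound amounts don't matter either, since the plateaus never enter the fit.

That leaves the extrapolation itself. The ratio becomes unstable when Δf is tiny, and a baseline offset can bend the early part of the plot. Your stable baseline, buffer blanks and exclusion of noisy points address this, while slow accumulation should give plenty of usable points at low coverage. Three independent preparations will show whether a difference exceeds the variation between batches.

I'm fairly confident this is a sound use of the method. Go ahead and compare the intercepts as planned.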